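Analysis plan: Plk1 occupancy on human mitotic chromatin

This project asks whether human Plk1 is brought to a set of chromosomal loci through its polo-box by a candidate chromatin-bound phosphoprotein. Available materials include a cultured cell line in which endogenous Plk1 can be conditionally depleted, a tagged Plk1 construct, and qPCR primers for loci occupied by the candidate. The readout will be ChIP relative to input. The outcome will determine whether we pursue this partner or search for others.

A polo-box mutant that barely binds phosphopeptides in vitro can still give a strong ChIP signal in cells. Yeast Cdc5 lacking only its phosphate pincer keeps around half or more of its occupancy at cohesin, whereas alleles that alter the peptide-binding cleft keep almost none. That knowledge is limited to one kinase and partner. Pincer substitutions may be sufficient for Plk1, so we will test both kinds directly.

**Alleles.** The primary comparison will be wild type against the cleft mutant W414F/V415A/L427A, which corresponds to Cdc5 W517F/V518A/L530A. The pincer mutant H538A/K540M, corresponding to H641A/K643M, will run in parallel. An untagged line will define background.

**Cells.** Because the mutants may not sustain proliferation, endogenous Plk1 will remain present during routine culture. Tagged proteins will be expressed at native levels. We will synchronise cells, deplete endogenous kinase before mitosis, and harvest in a mitotic arrest under continued depletion, checking that all lines arrest comparably.

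**Endpoint.** We will assay several partner-bound loci with clear wild-type Plk1 enrichment. The retained fraction at each will be (mutant − untagged)/(wild type − untagged), calculated from ChIP/input.

**Protein control.** Immunoblots must show comparable amounts of each tagged protein. Cleft substitutions could impair folding, so signal loss alone will not count as proof of phosphorylation dependence.

**Partner test.** Candidate priming serines and threonines will be changed to alanine in groups, including residues outside Cdk consensus sites. Each variant must still bind chromatin before its effect on Plk1 is interpreted.

**Decision rules.** If both kinase mutants lose signal, the pincer allele is adequate here. If only the cleft mutant loses it, and partner mutations also remove it, we will conclude that recruitment requires docking and that the pincer allele is partial. We will pursue another recruitment route only where substantial signal survives cleft disruption. Persistence of the pincer mutant alone will not trigger that search.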